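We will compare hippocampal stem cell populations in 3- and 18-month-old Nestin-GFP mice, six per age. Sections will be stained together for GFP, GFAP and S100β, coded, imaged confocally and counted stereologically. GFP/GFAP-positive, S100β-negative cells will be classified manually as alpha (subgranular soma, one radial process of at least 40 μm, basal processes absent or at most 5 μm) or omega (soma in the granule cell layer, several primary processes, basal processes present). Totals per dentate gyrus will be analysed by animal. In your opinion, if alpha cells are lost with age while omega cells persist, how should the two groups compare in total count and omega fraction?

I start with what is actually counted: a cell with Nestin-driven GFP and GFAP, no detectable S100β, and a particular shape. Sorting shapes by eye could be subjective, but these classes differ in soma position, process number and basal processes, with explicit length limits. The sections are also coded and stained together. Ambiguous cells will add some noise, but manufacturing a large age difference would take consistent misclassification in one group. Old tissue may be recognisable despite coding, yet the criteria leave little room for that much drift, and swapping labels wouldn't change the combined total.

What else could give or hide the signal? Lipofuscin in old brain fluoresces in the green channel, but it forms granules and wouldn't mimic a filled cell with GFAP-positive processes. Astrocytes are a more credible mimic of omega cells, although requiring GFP and excluding S100β should remove most mature ones. Weaker reporter expression could hide some old cells, but it would have to push many below detection to dominate the result, and nothing here suggests that.

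If there were no selective loss, what would I see? With both types preserved, totals and fractions would be similar at the two ages. With both lost equally, the total would fall while the omega fraction stayed put. Both patterns are distinguishable from the proposed one, and stereological totals avoid confusion from changes in tissue volume.

So I expect the 18-month-old mice to have a lower total count and a higher omega fraction, with far fewer alpha cells and roughly unchanged omega numbers. Purely as an illustration, 8,000 alpha plus 2,000 omega becoming 2,000 of each would cut the total by 60% and raise the omega fraction from 20% to 50%. I'd report the absolute counts alongside the fraction, since its rise alone wouldn't show that omega cells multiplied or arose from alpha cells.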